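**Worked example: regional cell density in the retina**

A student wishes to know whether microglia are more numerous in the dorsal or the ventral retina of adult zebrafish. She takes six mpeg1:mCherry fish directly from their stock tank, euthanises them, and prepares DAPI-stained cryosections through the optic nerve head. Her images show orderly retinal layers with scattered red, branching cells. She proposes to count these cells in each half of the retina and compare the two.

In healthy adult zebrafish retina, essentially every leukocyte expresses mpeg1:mCherry. Coverage breaks down in the first days after a destructive lesion, when many apparent macrophages lack the signal and must be counted by L-plastin staining, with Mpx and H&E checks. These fish came straight from stock with their retinas intact, so the student's proposal is sound. She should count reporter-positive cells with intact nuclei in three or four non-adjacent sections per fish, disregarding photoreceptor autofluorescence. She can then express counts per 100 µm of retinal length and compare dorsal with ventral values within each animal.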